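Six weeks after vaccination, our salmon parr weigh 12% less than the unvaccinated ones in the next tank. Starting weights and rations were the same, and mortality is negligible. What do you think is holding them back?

Most likely it's the ordinary growth check after vaccination, especially with an oil adjuvant. Peritoneal inflammation suppresses appetite for two to four weeks, so equal rations don't mean equal intake. A 12% gap is plausible, and often narrows.

Measure uneaten feed and reweigh both groups in three weeks. If specific growth rates now match, the setback is over, and you can simply feed to appetite.

If they're still losing ground, open 10 to 15 fish and score adhesions on the Speilberg scale. Frequent scores of 3 or above warrant reviewing dose, needle placement, fish size and vaccination temperature with your vet.

With mild scores, suspect a tank effect, and compare oxygen, flow, lighting and feeder output. Next time, mix PIT-tagged vaccinated and control fish in replicate tanks.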